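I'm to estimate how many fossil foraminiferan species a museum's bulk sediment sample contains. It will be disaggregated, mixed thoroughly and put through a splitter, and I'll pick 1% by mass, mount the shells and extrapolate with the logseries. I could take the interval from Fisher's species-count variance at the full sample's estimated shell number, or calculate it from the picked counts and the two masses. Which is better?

Patchiness is what people usually fear in a subsample, but the mixing and splitting should take care of that.

What bothers me is that the first method uses a sample size I will never have examined. A formula told that a large collection was inspected reports the precision of that inspection, and leaves out the risk in inferring it from a small portion. Here the unpicked 99% would count as evidence. My interval would be too short, and an ordinary discrepancy with another deposit could look like a real difference between faunas.

Fisher's variance reaches a ceiling near α ln 2, where α is logseries diversity, no matter how little I pick. In regional surveys of 1%, true standard errors run about three to five times higher, even when the logseries is correct. I suspect much the same for sediment, with mass replacing area, so I'll choose the second method and check it.

For s species among n shells, I'll solve s = α ln(1+n/α). With picked mass a and total mass A, I need ω = aα/n, S = α ln(1+A/ω), U = S−s, x = a/(a+ω) and X = A/(A+ω). Then Var(S) ≈ U + (U/α−X+x)² × α/(s/α−x). I'll simulate and refit repeated picks from the fitted model, and before I report S ± 1.96√Var(S), those intervals should contain S about 95% of the time.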